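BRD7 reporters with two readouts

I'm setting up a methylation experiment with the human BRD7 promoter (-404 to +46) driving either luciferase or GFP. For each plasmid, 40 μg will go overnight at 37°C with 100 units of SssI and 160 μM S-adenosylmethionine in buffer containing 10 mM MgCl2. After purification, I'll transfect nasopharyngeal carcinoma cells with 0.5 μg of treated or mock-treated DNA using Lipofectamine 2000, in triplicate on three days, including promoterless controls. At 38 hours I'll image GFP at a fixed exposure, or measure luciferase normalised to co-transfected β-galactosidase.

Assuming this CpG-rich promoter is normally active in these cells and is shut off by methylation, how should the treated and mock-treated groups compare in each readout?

The methylated plasmids should give much less signal in both readouts. Normalised luciferase should be well above the promoterless control with mock-treated DNA and fall towards that background after SssI treatment. GFP should be clearly visible in the mock-treated group, with few, faint or no positive cells in the methylated group at the same exposure.

Incomplete methylation could blunt the difference, but only if a sizeable share of plasmids kept largely unmethylated promoters. That is unlikely here. One unit of SssI protects about 1 μg of DNA in an hour, and you have 2.5 units per μg overnight, with the standard S-adenosylmethionine concentration. The cofactor decays during incubation, but most methylation should be finished within the first few hours. Magnesium makes the enzyme less processive without preventing it from finishing, and silencing a CpG-rich promoter generally does not require every site to be modified.

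The methylation should persist over 38 hours, so the two reporters should agree, with luciferase giving the fold repression and GFP the visual confirmation.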